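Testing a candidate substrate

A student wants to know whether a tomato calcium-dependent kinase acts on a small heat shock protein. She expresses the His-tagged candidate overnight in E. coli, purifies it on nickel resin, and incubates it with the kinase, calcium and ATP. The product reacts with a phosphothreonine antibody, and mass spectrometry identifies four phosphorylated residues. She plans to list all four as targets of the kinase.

The candidate spent a night inside bacteria, yet it was examined only after the reaction. E. coli has kinases that can phosphorylate a eukaryotic protein on serine, threonine and tyrosine, even if that protein has no kinase domain. Both of her results could therefore predate the assay. How often this happens is unknown, so she must test her own material.

She should blot and map untreated protein from the same batch beside the treated sample, searching for phosphate on all three residues. Phosphatase treatment cannot replace this baseline, because real phosphate may survive it.

From unsaturated blots she calculates:

New signal = (phospho-signal ÷ substrate amount) with kinase − (phospho-signal ÷ substrate amount) without kinase.

The increase must be reproducible and must vanish with inactive kinase or without ATP. Better still, she can use gamma-labelled radioactive ATP, which reveals only newly transferred phosphate.

A residue belongs on her list only if its phosphorylation appears or rises with kinase, and she should confirm that mutating it reduces new incorporation. Regions lacking peptide coverage remain undecided.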